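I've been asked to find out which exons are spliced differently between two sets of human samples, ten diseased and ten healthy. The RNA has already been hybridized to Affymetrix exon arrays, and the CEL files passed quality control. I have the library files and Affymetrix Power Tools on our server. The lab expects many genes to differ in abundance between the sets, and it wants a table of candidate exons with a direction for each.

An exon's signal moves with its gene, so I need to remove the gene's contribution. In log2 units, that gives SI = ΔE − ΔG, the between-group exon difference minus the gene difference. This works only if my two estimates are equally sensitive to expression.

That makes summarization the main decision. IterPLIER is tempting for genes because it picks probes that track the gene, but its changes tend to exceed those of PLIER exons, probably because it favors bright probesets. Suppose an unchanged splicing pattern gave ΔE = 1.5 and ΔG = 2. I would report skipping at −0.5, and the same gene going down would show inclusion. Neither filtering nor a tighter threshold would rescue me. I'll use RMA throughout.

1. I'll run `apt-probeset-summarize -a rma` with core probesets supplied through `-s`, adding `-a dabg` and the antigenomic background probes.
2. I'll run RMA again with core meta-probesets supplied through `-m`. Both signal tables come out in log2, so they need no offset or transformation.
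3. I'll count an exon as present in a group when its DABG p-value is below 0.05 in at least five of the ten samples.
4. I'll retain uniquely hybridizing exons present in either group, provided their gene has at least half its exons present in each group. I may also drop genes below median expression.
5. I'll calculate exon minus gene signal for every sample and test it between groups, correcting for multiple tests.
6. I'll plot SI against ΔG and confirm that the correlation is close to zero.
7. I'll tally skipped and included exons separately for rising and falling genes. Anything from 30:70 to 70:30 is unremarkable, whereas about 90:10, flipping with gene direction, suggests a summarization artifact.

Passing these checks doesn't establish any single event, and RMA hasn't been shown to pick those more accurately. My table will say that candidates need RT-PCR.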